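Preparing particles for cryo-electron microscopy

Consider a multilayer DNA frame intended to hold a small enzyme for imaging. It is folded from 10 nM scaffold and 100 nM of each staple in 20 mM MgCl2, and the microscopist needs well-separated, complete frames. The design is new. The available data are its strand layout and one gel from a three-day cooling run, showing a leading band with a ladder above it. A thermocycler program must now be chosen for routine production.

An intricate design seems to call for a long ramp, but even multilayer origami can fold in 1–4 hours over a few degrees, sometimes above 60 °C. Most of a long ramp then passes after folding has finished, and this warm time probably allows completed frames to associate. Neither complexity nor lattice type tells you where folding occurs, so measure it.

First, place the ordinary folding mixture in a temperature-controlled fluorometer. Set excitation and detection to the same wavelength, around 350 nm, correcting any monochromator offset. A light-scattering instrument that records static intensity also works, with about 20 µL.

Second, denature at 65–67 °C and cool in 1 °C steps, recording for about 30 minutes at each. Free staples scatter little, whereas folding roughly doubles the scaffold's mass, so expect the intensity to double or somewhat more. Early high readings may be bubbles.

Third, mark the steps with large rises. These form the folding window. Use only slow cooling data, because melting occurs at higher temperatures and fast cooling shifts the apparent window downward.

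Fourth, give each of these steps enough time to plateau. Allow 10–30 minutes for fast steps and about an hour where the signal keeps climbing.

Fifth, program 15 minutes at 67 °C, step through the window, and cool quickly to 4 °C. Omitting the slow tail is what limits association.

Finally, since scattering cannot distinguish monomers from aggregates, inspect the leading band, slower bands and wells on an agarose gel, and image the extracted monomers. Incomplete frames call for revisiting the window and dwells. Abundant multimers call for less warm time below the window.

Support for this approach is qualitative and covers few designs. It promises no particular yield, and some structures may need longer, so run the old preparation alongside the new one.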